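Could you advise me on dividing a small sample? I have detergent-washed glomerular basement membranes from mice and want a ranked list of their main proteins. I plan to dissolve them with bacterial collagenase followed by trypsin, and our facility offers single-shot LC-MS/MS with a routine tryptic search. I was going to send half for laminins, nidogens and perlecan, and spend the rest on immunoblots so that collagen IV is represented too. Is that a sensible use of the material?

Measure collagen IV in the same run as everything else, and keep the entire digest. Although the search will miss the cleaved helix, expect collagen IV among your leading proteins, probably because its collagenase-resistant NC1 domains give strong tryptic peptides. You are unlikely to need half your material just to detect it.

1. Suspend the membranes in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C.
2. Without removing any liquid, reduce, alkylate and trypsinize overnight. Spin and inspect under a microscope to verify that nothing insoluble remains.
3. Desalt it all and inject 2 µg in triplicate, if yield permits.
4. Divide each protein's peak area by the matrix total, omitting cellular proteins, and multiply by 100. Sum the chains within each family.

Look for α1 at around twice α2, with tolerances drawn from your replicates. Include α3, α4 and α5 in the total, since they matter in glomeruli, but do not infer unusual trimers from a missing chain.

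This expectation comes from limited experience with retinal vessels, so try one preparation first. If collagen IV is faint, examine solubilization and NC1 signals before blaming the enzyme.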